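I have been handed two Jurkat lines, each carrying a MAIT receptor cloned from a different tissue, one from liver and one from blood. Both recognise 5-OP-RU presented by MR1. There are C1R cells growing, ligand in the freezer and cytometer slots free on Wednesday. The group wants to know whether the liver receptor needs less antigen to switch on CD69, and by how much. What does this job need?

I should stop the cocultures at 4 hours. Leaving them overnight would be convenient, but CD69 accumulates towards a ceiling, and the weaker line keeps gaining after the stronger has levelled off. Receptors about tenfold apart in early sensitivity could look identical by morning at a dose that separated them the previous afternoon.

First I will confirm that the lines have comparable surface CD3 and comparable MR1 tetramer binding relative to CD3. Then I will treat C1R cells with 5-OP-RU from 0.0001 to 1 nM, since one dose could rank the responses but could not measure the gap. Each well gets 100,000 Jurkat cells and 50,000 C1R cells, in triplicate.

My controls are vehicle-treated C1R cells, receptor-negative Jurkat cells and each line on plate-bound anti-CD3. The anti-CD3 wells must also end at 4 hours, or a generally sluggish line could pass as normal. If those responses differ, I cannot yet blame the receptor.

I will stain for viability, CD69, CD3 and CD20, gate on live CD20-negative events to remove C1R, and record both CD69 intensity and percentage positive. The gap is the dose the weaker receptor needs divided by the dose the stronger needs for the same response.

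The choice of four hours rests on little evidence, and this pair is new to me. Before Wednesday, I should pilot 2, 4, 6 and 20 hours, adjusting the harvest if necessary so that the stronger line is above background but still climbing. The last plate will also reveal any catching up.

If the lines look equal, I will sample sooner or measure CD3ζ phosphorylation before saying so. If they differ, swapping variable domains could locate the cause, provided I discard chimeras with impaired ligand binding or anti-CD3 responses. For now, I will book the cytometer for the same afternoon as the coculture.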